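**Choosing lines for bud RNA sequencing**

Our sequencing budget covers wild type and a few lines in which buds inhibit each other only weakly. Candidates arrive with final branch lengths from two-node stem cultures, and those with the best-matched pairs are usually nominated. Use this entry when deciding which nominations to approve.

Final lengths do not record growth order. A dominant branch may stop and its suppressed neighbor catch up, so longer/combined length can approach 0.5 despite strong competition.

1. Obtain daily lengths, rerunning cultures if necessary, because balanced endpoints are ambiguous.
2. Chart each explant's top bud against its bottom bud, because concurrent growth runs diagonally, while catch-up follows an axis and then veers inward.
3. Count the patterns per line, because catch-up can be frequent enough to distort averages.
4. Approve lines whose branches predominantly grow concurrently, or you risk sequencing strong competitors labeled as weak.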